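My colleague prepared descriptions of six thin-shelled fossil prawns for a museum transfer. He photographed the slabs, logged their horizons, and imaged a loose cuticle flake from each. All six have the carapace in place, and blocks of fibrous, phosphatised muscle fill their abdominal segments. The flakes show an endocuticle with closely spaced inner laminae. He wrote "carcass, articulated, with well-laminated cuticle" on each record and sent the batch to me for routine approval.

A moulting prawn takes its muscle with it, but the thin shell it leaves can be as fully laminated as that of a dead animal. Mistakes therefore arise when layering is the only ground for calling such a fossil a carcass. These six have abdomens full of muscle, so none can be a shed shell, and my colleague's reading is correct.

Approval needs only the usual steps.

1. Match each record to its slab, photographs and horizon, and make sure that each micrograph carries the right specimen number.

2. Note which segments show muscle, and point to the photograph in which the fibres are clearest. The tissue is recognisable by its structure, so there is no need for emission spectra, which serve to check bodies that appear empty.

3. Describe the articulation as observed, including the attached carapace. No missing parts need explaining, so the assignment requires no further argument about currents or speed of burial.

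4. Keep "carcass" on all six records, and give preserved muscle as the supporting evidence. A survey of how regularly these beds preserve soft tissue is unnecessary, because that matters when a conclusion is drawn from the absence of muscle.

5. Keep "well-laminated cuticle" as well. It accurately describes the flakes and tells future users that the microstructure survives. State that the images show loose fragments, so that readers know what was sampled.

6. File the images with the records, pack each flake with its parent slab, and sign the transfer.

I would approve the batch with his classifications unchanged and request no additional laboratory work.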